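Have you noticed how often a measurement answers two questions at once?

Microscopists judge whether two proteins sit together by correlating their images. At very high resolution, a scarce protein shows up as faint, random dots, which probably drags the correlation down. Cells that simply make more of it can then seem to have moved it.

Toxicologists time nanoparticles crossing sheets of lung cells. Some cell lines cover themselves with deeper liquid, which dilutes the particles and lengthens their journey, possibly making those cells look slow at transport. In both cases, the groups differ in something extra that feeds the reading.

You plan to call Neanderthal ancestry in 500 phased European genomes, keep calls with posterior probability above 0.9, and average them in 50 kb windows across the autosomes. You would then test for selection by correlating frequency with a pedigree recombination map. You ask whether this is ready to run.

Not yet, because your score counts only what the caller finds, and whatever eases finding will pass for abundance. Your counterpart of protein level or liquid depth is physical tract length. Tracts stay longer where recombination is low, so those regions probably get fuller counts. That pushes your correlation negative, hiding selection against Neanderthal DNA or even suggesting that it was favoured.

Liquid depth can be measured directly, but you cannot measure tracts you never found, so you need an indirect check. For ancestry this old and rare, maps from different callers agree weakly at tens to hundreds of kilobases, and well only above several megabases. Run several callers, using both mean posteriors and thresholded calls. Separate the scales with a maximal overlap Haar wavelet transform, and correlate the maps with each other first. Bring in recombination where they agree, and claim selection only if the result survives changing the caller and threshold.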